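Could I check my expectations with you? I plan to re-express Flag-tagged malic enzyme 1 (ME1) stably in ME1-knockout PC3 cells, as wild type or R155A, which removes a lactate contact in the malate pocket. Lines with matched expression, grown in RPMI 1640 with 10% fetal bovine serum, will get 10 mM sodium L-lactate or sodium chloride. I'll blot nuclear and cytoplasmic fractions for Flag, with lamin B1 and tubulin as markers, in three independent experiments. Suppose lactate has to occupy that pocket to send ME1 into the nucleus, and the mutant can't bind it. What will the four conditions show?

My first thought is that the sodium chloride cells won't be lactate-free. Serum contributes roughly 1–2 mM to the medium, and PC3 cells make more from glucose. Could the pocket already be full? That would require endogenous lactate to be well above the concentration needed for binding inside the cell. Lactate is a small monocarboxylate competing with malate for a site built for a dicarboxylate, so I'd expect weak binding. In reasonably fresh medium, adding 10 mM should raise intracellular lactate substantially through monocarboxylate transporters and increase occupancy. Dense cultures in spent medium could narrow the contrast, but otherwise I'd expect just some baseline nuclear signal.

I also wonder about catalysis, because removing an arginine from the malate pocket may well cripple the enzyme, changing pyruvate and NADPH production. To alter this prediction, though, that disturbance would have to send the mutant into the nucleus without bound lactate, which your premise excludes. Nor should it keep lactate out of the cells, since uptake doesn't require ME1. Lost activity would matter if you later attributed a growth phenotype to localisation, or used this mutant alone to prove direct binding, but it doesn't change the expected blot.

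So I expect wild type with sodium chloride to be mainly cytoplasmic, perhaps with a faint nuclear band from endogenous lactate. Wild type with lactate should show a clear rise in nuclear Flag relative to lamin B1, although the cytoplasmic band may barely fall if only a small fraction moves. R155A should stay cytoplasmic with either salt, with nuclear signal at or below the wild-type baseline and no increase with lactate. I'd give both treatments in fresh medium to subconfluent cells and use nuclear tubulin to judge how much of any faint band is carryover.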